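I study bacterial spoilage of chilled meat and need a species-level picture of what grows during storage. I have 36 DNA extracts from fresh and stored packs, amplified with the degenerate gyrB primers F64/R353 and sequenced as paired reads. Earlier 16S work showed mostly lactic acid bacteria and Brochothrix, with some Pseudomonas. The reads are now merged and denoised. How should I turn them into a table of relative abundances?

The usual approach is to keep only gyrB matches, but that would discard most of the signal from several of your main organisms. In Firmicutes these primers also amplify the paralogue parE, which supplies roughly 60–95% of the reads from Carnobacterium, Leuconostoc and Brochothrix. Pseudomonas yields only gyrB, so filtering makes it look more abundant while those groups lose severalfold. Count both genes.

Build a reference of gyrB and parE from several genomes per expected species, trimmed to the amplicon and labelled by gene and species. Search both together, choosing identity cutoffs from the distances within and between those species. Then calculate:

Species abundance = (its gyrB reads + its parE reads) / (all gyrB and parE reads in the sample).

Do not halve the total for species giving both products, since summing does not generally inflate them. Each species' parE fraction should be fairly steady across packs, so investigate large swings for low counts or misassignment.

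Treat the table as semiquantitative, and check it against a mock community and your 16S profiles, especially for Brochothrix, which can still be badly underestimated.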